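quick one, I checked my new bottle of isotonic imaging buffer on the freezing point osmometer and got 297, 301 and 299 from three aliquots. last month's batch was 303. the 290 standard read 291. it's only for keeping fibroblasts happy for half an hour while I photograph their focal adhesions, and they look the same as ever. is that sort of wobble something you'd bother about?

No, that's fine. Your readings average 299 mOsm/kg, and a couple of units either way is normal repeatability for a freezing point osmometer. The standard read within one unit, and the roughly 1% difference from last month is ordinary batch variation that won't matter to fibroblasts or their adhesions.

I'd only recheck a batch that fell outside about 280 to 320. Write 299 on the bottle, warm what you need and go ahead with your imaging.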